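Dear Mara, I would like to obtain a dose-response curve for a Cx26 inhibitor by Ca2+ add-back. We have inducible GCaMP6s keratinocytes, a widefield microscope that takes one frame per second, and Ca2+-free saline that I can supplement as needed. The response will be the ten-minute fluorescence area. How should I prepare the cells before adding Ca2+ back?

Dear Tom, that preparation has two jobs, since it must ready both the target and the cell that reports on it. When a readout relies on a secondary response, optimising for the target alone can sacrifice most of the signal.

It would be tempting to strip out nearly all the Ca2+ to open every hemichannel. However, the immediate spike contributes little area. The bulk comes from a wave peaking 2–3 minutes later, which may be store release and which severe deprivation can remove. Your doses would then be hard to distinguish.

Supplement the saline to 60 µM Ca2+ to preserve that wave. Even 20 µM can abolish it, although the threshold is uncertain beyond the one line examined. Induce for about 24 hours, equilibrate confluent cultures for 15 minutes at room temperature, record a 20-second baseline, and raise Ca2+ to 2 mM. Finish with about 0.4 µM ionomycin for normalisation. Before the dose series, try concentrations either side of 60 µM, and keep whichever gives both phases and the clearest separation from cultures blocked with 100 µM flufenamic acid.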